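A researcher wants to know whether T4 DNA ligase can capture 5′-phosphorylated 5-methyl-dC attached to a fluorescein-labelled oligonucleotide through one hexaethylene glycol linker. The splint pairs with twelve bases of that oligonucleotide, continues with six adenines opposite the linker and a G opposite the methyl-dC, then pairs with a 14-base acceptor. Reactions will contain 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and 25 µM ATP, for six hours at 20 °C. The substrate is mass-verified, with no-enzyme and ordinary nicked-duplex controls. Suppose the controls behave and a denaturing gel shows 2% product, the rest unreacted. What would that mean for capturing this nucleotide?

Two percent of 3.3 µM is about 70 nM product, formed over six hours with more ligase than substrate. If the band has the expected size and requires enzyme, joining is possible but very slow. The question is which feature sets that rate.

Reagent supply is an unlikely limit. Splint and acceptor are in excess, twelve- and fourteen-base arms should stay paired at 20 °C at these concentrations, and 25 µM ATP is ample for one round. The nicked control supports active enzyme and suitable buffer. Abortive adenylylation can trap awkward substrates, but it would give a slightly retarded band, so genuinely unreacted material points to difficulty before or at that step.

The methyl group is also a poor suspect. It projects into the major groove, leaves pairing with G intact, and occupies the same position as the methyl of thymine, which ligase handles routinely.

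The presentation of the nucleotide is much more doubtful. Ligase normally grips several base pairs on the phosphate side of a nick. Here it finds one pair, followed by a flexible glycol chain opposite six unpaired adenines. Hexaethylene glycol reaches a little over two nanometres fully extended, about the length of six stacked bases, but prefers a much shorter coil. Matching those lengths on paper may therefore hold the nucleotide away from its G unless the splint buckles, while keeping the anchoring duplex beyond the enzyme's grip. The ordinary nick tests none of this, and only one spacing has been tried.

I would read the result as inefficient capture in this particular geometry, with the achievable yield still open. Keep the verified substrate and reaction conditions, and compare inexpensive splints carrying zero to six adenines opposite the linker before abandoning the approach. Shorter gaps would give the tether slack and bring duplex closer to the nick. I am fairly confident that methylation is not the obstacle, but less sure that spacing alone will deliver a useful yield.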